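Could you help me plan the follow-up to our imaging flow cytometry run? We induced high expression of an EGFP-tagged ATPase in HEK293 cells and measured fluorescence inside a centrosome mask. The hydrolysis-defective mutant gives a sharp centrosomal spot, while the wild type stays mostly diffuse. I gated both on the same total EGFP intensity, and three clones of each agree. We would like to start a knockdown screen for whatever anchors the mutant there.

Hold the screen until you have seen that spot with a different tag. EGFP dimerizes weakly, so it could itself help hold a fusion at a crowded site. The working ATPase might leave too quickly to become crowded, making the artifact specific to the mutant. Your gate equalizes fluorescence per cell, but it cannot equalize concentration at the centrosome, and all your clones carry EGFP.

Make wild-type and mutant versions with mScarlet, an unrelated monomer, changing nothing else in the vectors. Verify that the new wild type is functional. Run all four at comparable protein levels, judged by blotting for the ATPase, since red and green brightness are not interchangeable.

For each cell, divide the background-subtracted mean centrosomal intensity by the background-subtracted mean cytoplasmic intensity, then summarize by clone. Start screening if the mutant's excess is larger than clone variation in both colors.

If only EGFP gives a spot, treat it as probably tag-dependent. Red fusions can mislead too, so use monomerized EGFP to decide which picture to trust.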